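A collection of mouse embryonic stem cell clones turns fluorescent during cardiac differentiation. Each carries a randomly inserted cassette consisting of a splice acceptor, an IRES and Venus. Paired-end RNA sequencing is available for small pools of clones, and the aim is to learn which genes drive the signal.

Fluorescence requires Venus coding sequence in the message. It does not require the IRES, which splicing to a cryptic acceptor just before Venus can remove. Searching for the designed junction can therefore miss productive transcripts, whereas Venus marks them all.

It follows that you should search both orientations for Venus's first bases, using enough to exclude genomic matches, and require a Venus-matching mate. Follow each read upstream until it stops matching the cassette. That point is the real junction. Trim the cassette bases and map what remains.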